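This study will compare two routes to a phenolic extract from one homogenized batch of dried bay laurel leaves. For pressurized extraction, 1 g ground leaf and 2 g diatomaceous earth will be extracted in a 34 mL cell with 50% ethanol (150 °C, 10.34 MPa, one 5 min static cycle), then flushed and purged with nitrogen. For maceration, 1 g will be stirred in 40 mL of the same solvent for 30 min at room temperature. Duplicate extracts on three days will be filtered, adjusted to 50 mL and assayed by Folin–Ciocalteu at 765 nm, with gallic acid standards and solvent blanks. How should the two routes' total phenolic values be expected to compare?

If this comparison misled you despite good standards and blanks, the likely place would be the hot cell, since neither control contains leaf exposed to 150 °C. Some phenolics could degrade there. To reverse the ranking, however, that loss would have to exceed the whole gain from faster diffusion, better solubility and release from the leaf matrix. If maceration recovered, say, 70% as much, about 30% of the hot extract's response would have to vanish. That is unlikely during heat-up and five minutes with little oxygen, especially as many hydrolysis products remain phenolic and still react with Folin–Ciocalteu reagent.

Heat could also create reducing browning products that count as phenolics. These may widen the gap slightly, but brief heating of a phenolic-rich leaf is unlikely to make them its main source, given that thirty minutes at room temperature usually leaves extractable material behind.

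Expect the pressurized extracts to give the higher total phenolic value, by some tens of percent as a rough estimate, depending on the fineness of the grind. The comparison is sound as planned, with results reported as milligrams of gallic acid equivalents per gram of dry leaf.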